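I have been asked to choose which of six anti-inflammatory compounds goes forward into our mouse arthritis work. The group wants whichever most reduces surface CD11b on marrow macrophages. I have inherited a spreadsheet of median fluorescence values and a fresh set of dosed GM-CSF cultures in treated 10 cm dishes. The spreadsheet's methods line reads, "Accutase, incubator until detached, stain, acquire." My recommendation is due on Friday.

Before I rank anything, that incubator step needs attention. Warm Accutase can itself reduce CD11b staining. A compound that makes cells cling harder would have earned a longer digestion and could win for that reason alone. Even equal times wouldn't guarantee equal losses, so dividing by vehicle can't rescue the spreadsheet.

I'll base the choice on the fresh cultures. After a rinse with calcium- and magnesium-free PBS, each dish gets 4 mL of room-temperature Accutase for ten timed minutes on the bench. Loose cells go into cold medium with 10% serum. Plenty will still be stuck, and I must resist giving them heat or extra time. I'll scrape them gently into cold PBS, pool, spin at 300 × g for ten minutes, wash and stain with a viability dye included.

Support for this timing is thin, so parallel vehicle and compound dishes get EDTA on ice for 15 minutes, then scraping. I'll compare viability and subsets, and calculate Accutase/EDTA intensity within matched live gates. A ratio below one beyond replicate scatter means shortening the digestion or switching to EDTA. Only then will I nominate a compound.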